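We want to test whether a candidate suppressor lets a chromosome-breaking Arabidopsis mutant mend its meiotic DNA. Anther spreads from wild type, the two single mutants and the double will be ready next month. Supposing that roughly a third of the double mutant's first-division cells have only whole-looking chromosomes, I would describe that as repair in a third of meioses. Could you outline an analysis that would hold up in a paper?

Equating whole-looking first-division cells with repaired cells is the usual analysis, but those chromosomes have yet to survive the separation of sisters. In Arabidopsis mnd1 dmc1 anthers, a substantial minority of meiosis I cells display ten clean univalents, and still nearly every cell is fragmented in the second division.

Why would damage show so late? Cohesion may hold broken pieces against their sisters, or unresolved links between sisters may tear as they are pulled apart. Both are only possibilities, and you needn't choose between them, because either makes the damage visible after separation.

So score fragments and chromatid links at anaphase II in all four genotypes. Lopsided numbers of whole chromosomes don't count as breakage. Since the effect isn't established for other mutant pairs, set each plant's fragmented fraction at anaphase II beside its fraction at metaphase I to anaphase I. A marked jump means that your one-third overstates rescue. Should almost all the later cells be broken, write the paper around a milder meiosis I with a persisting repair defect.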